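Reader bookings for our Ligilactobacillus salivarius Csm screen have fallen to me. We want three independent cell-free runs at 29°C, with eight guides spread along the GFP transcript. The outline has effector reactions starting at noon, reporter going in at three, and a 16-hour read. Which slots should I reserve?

The bookings hinge on that afternoon gap, when the reaction runs with nothing to act on. Intervals like this are easily treated as mere logistics, yet they change the mixture being assayed, and not to every enzyme's advantage.

Cascade represses more strongly after such an interval. These Csm complexes can stop showing repression altogether, though no one has worked out why. I might spend three nights collecting false negatives.

I'll rewrite the outline so that all plasmids meet the extract at three, with effector at 1 nM and reporter at 0.5 nM. Every plate must include the nontargeting control and the earliest targets, since late ones may stay bright despite active Csm. Reading has to begin as soon as the reactions are mixed, so I'll reserve 3 pm to 7 am on three nights and delete the noon step.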